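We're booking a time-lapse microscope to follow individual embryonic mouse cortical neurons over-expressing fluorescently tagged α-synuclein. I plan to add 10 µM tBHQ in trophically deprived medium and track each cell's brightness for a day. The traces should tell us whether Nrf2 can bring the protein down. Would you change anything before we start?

Change the treatment. That tBHQ dose doesn't detectably lower over-expressed α-synuclein, even once trichostatin A (TSA) has lifted these neurons' repression of Nrf2. Flat traces could make you abandon a functioning pathway.

Pretreat with 1 µM TSA for 8 hours, then image through 24 hours of 250 nM CDDO-TFEA, which does lower it. Check your tagged version by immunostaining. In astrocyte-free sister dishes, verify de-repression and measure Nrf2 targets, the stress gene Jun and survival. Stay with this sequence if the protein declines in neurons that remain healthy.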